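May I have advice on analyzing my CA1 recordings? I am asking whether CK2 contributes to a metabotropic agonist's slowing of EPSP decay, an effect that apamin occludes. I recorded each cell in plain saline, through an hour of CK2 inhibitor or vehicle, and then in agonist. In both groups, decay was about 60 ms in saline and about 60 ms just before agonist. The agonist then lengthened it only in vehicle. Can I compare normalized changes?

Your decay stayed near 60 ms through the inhibitor treatment. Trouble arises when a CK2 inhibitor slows EPSPs itself, as TBB can even in apamin. Normalizing then disguises a ceiling as a block, and you need apamin-sensitive current to decide. Your cells kept their room to respond, so proceed.

Divide each cell's time constant in agonist by its pre-agonist value, and compare groups with a confidence interval. A smaller increase with inhibitor supports CK2 involvement. Because experience varies between labs, show the raw baselines and recheck them whenever you change compounds.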